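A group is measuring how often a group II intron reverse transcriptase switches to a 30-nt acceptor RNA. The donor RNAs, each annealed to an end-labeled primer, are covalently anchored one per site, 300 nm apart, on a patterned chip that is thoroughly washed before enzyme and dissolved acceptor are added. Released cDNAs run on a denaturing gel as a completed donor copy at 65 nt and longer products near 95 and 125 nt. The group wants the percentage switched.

Start with the ways a labeled strand can grow beyond one donor copy. When everything mixes in solution, the enzyme can continue onto acceptor or onto another donor, even a 3′-blocked one. Free primer may also initiate at template ends. These products can overlap in size, which is why such bands need sequencing before they are credited to acceptor.

Here, each donor is fixed 300 nm from its neighbors. A 65-nt strand spans only a few tens of nanometers, so a finished cDNA cannot reach a second donor. Washing has removed loose donor and primer. The only new template within reach is the acceptor, and the usual assignment by length holds.

Each cDNA carries one label, so intensity is proportional to molecule number without any length correction. Let U be the 65-nt signal, including its slightly longer companion from non-templated additions. Let L be the combined signal near 95 and 125 nt, representing one and two acceptor copies. Omit primer and incomplete donor copies.

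Completed molecules total U + L, of which L switched. Therefore, percent switched = 100 × L / (U + L), taken directly from the gel.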